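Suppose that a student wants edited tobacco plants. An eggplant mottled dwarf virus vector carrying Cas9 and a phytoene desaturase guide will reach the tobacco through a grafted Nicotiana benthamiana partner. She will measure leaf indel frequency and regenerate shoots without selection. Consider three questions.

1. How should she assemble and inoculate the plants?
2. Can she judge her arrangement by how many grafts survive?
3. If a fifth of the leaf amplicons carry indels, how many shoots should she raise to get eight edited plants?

1. Use tobacco as the rootstock, and inoculate the N. benthamiana scion after the union heals. She should wedge-graft six- to eight-week-old plants and allow seven days of healing at 27°C and 80% humidity under continuous light. She then grows them at 25°C with 16-hour days and rubs infective sap onto two scion leaves, in insect-proof containment. This gives about triple the tobacco leaf editing of the tempting alternative, with tobacco as the growing top.

2. No. Almost every graft takes in either direction, so survival hides the difference. Whether that difference comes from wider infection or from leaf age is unsettled. The useful measure is amplicon sequencing of young, symptomatic tobacco leaves, about four weeks after inoculation.

3. She needs at least 80. Dividing eight by 0.20 gives 40, but edited shoots turn up at only about half the frequency seen in leaves, so the right divisor is 0.10. For complete knockouts, she should triple the 40 to 120. She should genotype the first 20–30 and let their rate set the final number.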